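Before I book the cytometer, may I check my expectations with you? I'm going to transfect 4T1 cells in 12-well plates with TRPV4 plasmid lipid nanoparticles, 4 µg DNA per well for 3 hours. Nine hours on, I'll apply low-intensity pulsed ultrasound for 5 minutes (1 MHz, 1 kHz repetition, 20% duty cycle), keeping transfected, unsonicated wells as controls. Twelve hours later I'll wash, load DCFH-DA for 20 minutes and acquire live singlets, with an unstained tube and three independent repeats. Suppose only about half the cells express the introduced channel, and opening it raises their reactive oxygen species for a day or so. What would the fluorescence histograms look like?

Your sonicated sample will be a mixture of cells that can respond through the introduced channel and cells that cannot, and the cytometer will record each separately. Reading at twelve hours falls within the day-long response you assume, so the question is how distinct those groups will look.

One concern is that the signal could spread to non-expressing cells, because hydrogen peroxide crosses membranes and oxidized dye can leak. To erase the distinction, that transfer would have to make neighbours almost as bright as the source cells. Dilution into the medium, cellular peroxide removal and your wash before loading all work against this, so I would expect a small bystander shift at most. Ultrasound could also affect every cell directly or through native channels, although low-intensity exposure twelve hours earlier should contribute only modestly. Untransfected wells with and without ultrasound would measure that contribution.

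The more practical limit is peak width. DCF fluorescence varies with cell size, loading and esterase activity, and channel expression will vary too. As a rough guide, a twofold increase in responders would give one broadened peak or a shoulder, while a fivefold to tenfold increase would give two recognizable peaks. Your assumptions do not fix the size of that increase.

I would expect the unstained tube to sit at the far left and the unsonicated control to form one broad peak at basal fluorescence. In the sonicated sample, about half the cells should stay near that control position, while the rest form a brighter shoulder or, with a strong response, a second peak. A narrow peak moving wholly to the right would suggest an effect beyond the expressing cells. Report the fraction above a control-defined gate along with the histograms, remembering that overlap can put it below 50% and that the overall mean will understate the change in responding cells.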